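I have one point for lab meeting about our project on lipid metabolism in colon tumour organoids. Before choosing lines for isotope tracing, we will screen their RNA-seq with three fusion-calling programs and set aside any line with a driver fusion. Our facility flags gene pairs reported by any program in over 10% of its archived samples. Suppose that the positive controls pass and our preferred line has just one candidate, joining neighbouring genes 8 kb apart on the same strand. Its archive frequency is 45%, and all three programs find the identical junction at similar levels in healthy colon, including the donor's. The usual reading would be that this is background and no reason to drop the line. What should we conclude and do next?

Two neighbouring genes on the same strand, only 8 kb apart, are well placed for transcription to run through the first and splice into the second. That produces a real chimeric RNA without any DNA rearrangement, so what needs settling is whether anything in your case points beyond ordinary read-through.

Could a small deletion have joined the genes in the tumour? Proximity alone cannot exclude that, and agreement among three programs only supports the existence of the junction, since they examine the same reads. But a tumour-acquired deletion would not explain the identical junction in healthy colon from the donor and other people. You would also expect a driver to be enriched in the tumour, whereas the levels are similar.

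Could the archive filter be hiding a common driver? It might if the archive were dominated by one tumour type, so I would not rely on the 45% alone. The healthy tissue provides independent evidence, though. Tumour contamination or a precancerous field could compromise the donor's normal sample, but neither accounts for the other healthy samples.

A shared mapping artefact is also conceivable, but it would lead to the same decision as read-through. Confirming the junction by PCR or sequencing the locus would therefore be very unlikely to change your choice. Even if one partner were a lipid enzyme, a transcript present at normal colon levels would give you no particular reason to expect distorted tracing.

Finally, could the screen have missed something else? No RNA screen excludes every rearrangement, but your positive controls passed and three programs produced no other candidate. Nothing suggests that this line was screened less well than your criterion requires.

I am very confident that the usual reading is right. At lab meeting, say that no driver fusion was detected and that the single candidate is normal background, most likely a read-through transcript. Keep your preferred line and go ahead with the isotope tracing.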